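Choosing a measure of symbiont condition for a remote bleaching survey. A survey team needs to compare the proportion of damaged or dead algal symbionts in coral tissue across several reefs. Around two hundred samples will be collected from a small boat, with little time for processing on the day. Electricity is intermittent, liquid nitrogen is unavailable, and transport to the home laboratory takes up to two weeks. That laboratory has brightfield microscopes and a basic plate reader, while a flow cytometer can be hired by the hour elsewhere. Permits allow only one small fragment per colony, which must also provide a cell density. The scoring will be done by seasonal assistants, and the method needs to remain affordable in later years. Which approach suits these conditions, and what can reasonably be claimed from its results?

The best fit is to fix the fragments in the field and score symbionts by brightfield microscopy with trypan blue. Symbionts fixed alive in formalin can still exclude this dye, while those already dead turn blue. This needs no power on site, costs little, and gives condition and density from the same count.

On the boat, put each fragment straight into 10% formalin (about 4% formaldehyde) in buffered seawater, using leakproof tubes filled ashore, and keep it shaded. At the laboratory, after a similar storage time for every reef, measure surface area, decalcify in 10% EDTA near pH 8, and briefly homogenize the tissue in a known volume. Mix three parts suspension with two parts 0.4% trypan blue for five minutes. Count in a hemocytometer, correcting for dilution, and classify about 200 cells as brown or blue. Also note degraded cells, meaning shrunken, ruptured, heavily vacuolated or depigmented. Give assistants coded samples and reference photographs, and have 10% scored twice.

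Staining after fixation is not widely validated, and storage or decalcification could alter it. Pilot the whole process on healthy, bleached and heat-killed tissue first. If healthy and killed cells do not separate, score appearance alone, which misses dead cells that look normal.

The results support comparisons of the proportion of symbionts dead or visibly degraded at fixation within a coral species, with colonies as replicates. They do not give total mortality, because damaged cells are expelled or digested, nor show that brown cells can divide. Density should therefore always be reported alongside.

The plate reader gives only bulk measurements. Fixable viability dyes with flow cytometry are worthwhile on a subset if same-day staining becomes possible, while a battery-powered PAM fluorometer is better if photosynthetic stress is the main question.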